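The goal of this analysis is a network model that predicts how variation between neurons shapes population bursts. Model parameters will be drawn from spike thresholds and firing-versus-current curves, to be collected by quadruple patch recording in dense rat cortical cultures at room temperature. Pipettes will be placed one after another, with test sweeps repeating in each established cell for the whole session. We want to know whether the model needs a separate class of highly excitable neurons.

Some sweeps will fall just after another pipette has landed nearby. In these cultures, pressurized approach and indentation mechanically evoke a calcium plateau in around a third of surrounding neurons, temporarily lowering their thresholds by roughly 2 mV and speeding evoked firing in those that spike repetitively. Pooling all sweeps could therefore create the very class we are testing for. Filtering on input resistance would miss the problem, because resistance does not clearly shift.

We will prepare the data as follows:

1. Log every approach and seal on the acquisition clock.
2. Remove cells with membrane injury or premature break-in.
3. Discard sweeps from all cells in the field from the start of any approach until 10 minutes after the latest seal, by which time neighbors are back near baseline.
4. Estimate each cell's threshold and firing curve from the remaining sweeps.

We will compare one-class and two-class fits on those estimates alone, and add a highly excitable class only if that comparison supports it.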